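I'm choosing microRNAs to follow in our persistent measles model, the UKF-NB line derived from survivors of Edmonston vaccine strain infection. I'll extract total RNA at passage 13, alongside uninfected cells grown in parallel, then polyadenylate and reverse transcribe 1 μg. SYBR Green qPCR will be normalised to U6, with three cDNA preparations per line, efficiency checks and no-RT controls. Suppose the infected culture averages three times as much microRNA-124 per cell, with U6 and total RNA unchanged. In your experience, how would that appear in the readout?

The word that catches my eye is "survivors". That culture has been through a bottleneck, and by passage 13 a few clones could make up much of it, so I wonder whether an unusual one could be supplying the microRNA-124. Would that alter your readout, though? It would have to change the amount of target relative to U6 in the tube, and you have already fixed that. Whether every cell has three times as much, or a tenth of the cells have 21 times as much, the pooled RNA gives the same result. Ancestry would matter for a later claim that infection induces this microRNA generally, but you are choosing candidates to follow in this particular line.

So I'd expect a straightforward shift. With total RNA per cell unchanged, 1 μg represents the same number of cells from each line, and the infected sample brings three times as much microRNA-124 into the reaction. At close to 100% efficiency, its curve will cross threshold earlier by log₂3, or about 1.6 cycles, while U6 stays put.

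For illustration, if U6 comes up at cycle 18 in both lines and microRNA-124 at 26.0 in uninfected cells, the infected cells would give about 24.4. The ΔCt falls from 8.0 to 6.4, the ΔΔCt is about −1.6, and relative expression comes out at about 3. At 90% efficiency the gap would be nearer 1.7 cycles, which your efficiency correction would convert to the same threefold difference.

Your three cDNA preparations should agree to within roughly 0.2 to 0.3 cycles, so that separation should be easy to see. The melt peak should be the same in both lines, with the no-RT controls blank or very late. On that result, I'd put microRNA-124 on the list to follow.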